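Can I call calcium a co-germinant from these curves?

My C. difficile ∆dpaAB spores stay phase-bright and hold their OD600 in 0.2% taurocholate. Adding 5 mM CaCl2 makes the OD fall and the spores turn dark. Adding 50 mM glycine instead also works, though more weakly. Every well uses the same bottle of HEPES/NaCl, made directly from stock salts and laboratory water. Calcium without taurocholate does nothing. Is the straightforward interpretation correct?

Yes, calcium is acting as a co-germinant with taurocholate under your conditions.

A comparison like this becomes ambiguous when the baseline has been stripped of calcium, for example with EGTA. Germination appears to need low-micromolar calcium, possibly as a cofactor, in addition to responding to much higher concentrations as a signal. In depleted wells, adding calcium might merely restore the ability to germinate. Sorting that out takes an untreated baseline and a separate micromolar EGTA titration with matched add-back.

Your baseline is already ordinary buffer, and glycine triggers germination in that very buffer. Whatever trace calcium the spores need is therefore available. The taurocholate-only wells stay dormant because they lack a second signal, and 5 mM calcium supplies one. You need no chelator experiment to say so.

Go ahead and divide each curve by its starting OD600, plot the conditions together, and repeat with independent spore preparations. Your microscopy already shows that the decline reflects germination. Report that either calcium or glycine can partner taurocholate, and give the strain, buffer and concentrations.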